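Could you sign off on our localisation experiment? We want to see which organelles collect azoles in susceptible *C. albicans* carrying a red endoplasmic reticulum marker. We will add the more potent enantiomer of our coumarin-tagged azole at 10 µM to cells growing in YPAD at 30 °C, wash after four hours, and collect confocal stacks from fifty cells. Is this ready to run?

Your reporter is also a drug, and it will have a long time to act on the cells it is reporting on. Such a probe can change the barriers that control its distribution, so that late images partly record its own effects.

In susceptible cells, the potent enantiomer's signal climbs steeply after roughly two and a half hours, probably because membranes become permeable. At 10 µM, staining is also saturated by two hours. Your stacks could therefore show excess probe in injured cells, which you would mistake for its normal destination.

Change the exposure first, because this probe can drive its own uptake. Start with 1 µM for two hours, and settle on the lowest dose that labels clearly. Run a time course with both enantiomers and image before their curves separate. If you need four hours, use the weaker one. Do keep the YPAD, adding probe two hours after a 1:50 dilution of the overnight culture. Don't substitute a rhodamine 6G loading buffer, since PBS leaves these cells unlabelled by the azole, with or without glucose.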